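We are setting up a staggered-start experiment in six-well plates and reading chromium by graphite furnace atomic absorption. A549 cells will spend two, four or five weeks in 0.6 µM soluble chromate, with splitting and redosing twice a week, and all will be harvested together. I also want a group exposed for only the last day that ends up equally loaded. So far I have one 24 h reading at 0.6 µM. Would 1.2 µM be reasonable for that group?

Your matching dose may be nearer 0.2 µM. Doubling it makes sense if uptake stays constant and cells divide daily, but continuously exposed A549 cultures can level off at roughly a third of their first-day chromium. Neither redosing nor poorer growth guarantees a rise. Using 1.2 µM could overload your comparison group about sixfold.

Let your earliest plates set the dose:

1. Read spare wells after weeks one and two to confirm a plateau. Standardise density, medium volume and hours since feeding.
2. Convert furnace results to chromium amount per total cell volume, and subtract untreated wells.
3. Multiply 0.6 µM by the ratio of the plateau to your corrected 24 h burden.
4. Bracket the answer, perhaps with 0.05, 0.1, 0.2, 0.4 and 0.6 µM, at the long-term wells' harvest density, and interpolate.
5. Confirm the match in sister wells on harvest day.

Also sample a day after feeding and just before the next feed to catch swings, and test spent medium for depletion. The one-third figure rests on little evidence and could differ in your plates.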